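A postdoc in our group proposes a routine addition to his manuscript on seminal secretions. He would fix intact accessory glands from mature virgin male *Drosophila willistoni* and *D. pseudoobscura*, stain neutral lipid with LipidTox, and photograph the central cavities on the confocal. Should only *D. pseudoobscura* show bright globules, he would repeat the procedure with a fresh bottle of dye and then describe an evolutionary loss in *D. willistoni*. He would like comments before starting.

The proposed evidence would not support a loss. In *D. willistoni*, these globules are difficult to detect with LipidTox when the gland is intact, and they stain when it has been punctured. A fresh bottle leaves that difficulty untouched. Bright *D. pseudoobscura* glands show that the reagent works, but that species stains well without opening and cannot validate a negative in another.

The most useful revision is to spend the second round of dissections on punctured glands. He should open a few from each species with a fine needle and keep a few intact for comparison. All should receive 4% paraformaldehyde for 20 minutes, followed by one hour of LipidTox at 1:50 in phosphate-buffered saline, and be imaged under the same conditions.

Before interpreting fluorescence, he should view each specimen by bright-field and differential interference contrast microscopy. This confirms that the needle has not simply emptied the gland. It can also reveal poorly stained globules, although it cannot tell him what they are made of.

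If globules stain only in the opened specimens, the trait is present, and he should open this species' glands from then on. If opened specimens remain dark, he should stain another opened set, with controls, in LysoTracker Deep Red at 1:100 in the same buffer for one hour. This dye gives the same pattern as LipidTox in these species. It checks for a dye-specific failure without being a specific marker of lipid.

He could report no detectable neutral lipid structures only if exposed, retained contents were dark with both dyes while the positive control stained. Escaped contents, an unsuccessful control or conflicting dyes would mean an unknown result and a repeat.

I recommend removing the claim of loss from the outline and adding punctured glands to the first session.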